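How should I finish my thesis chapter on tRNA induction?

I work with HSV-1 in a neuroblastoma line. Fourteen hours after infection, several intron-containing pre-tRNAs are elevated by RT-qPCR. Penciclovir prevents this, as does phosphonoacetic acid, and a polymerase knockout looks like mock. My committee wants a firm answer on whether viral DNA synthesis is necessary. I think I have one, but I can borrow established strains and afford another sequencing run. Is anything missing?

Best answer: Borrow an ICP4 mutant before you write that conclusion. Your three treatments share a side effect: with few genomes to transcribe, viral RNA can fall by an order of magnitude or more. You may simply have removed the expression that drives induction. ICP4-deficient virus also makes no new genomes, yet its excess immediate-early transcription can leave considerably more RNA.

Here is how I would organize the work.

First, run that mutant with mock, wild type and your current blocks. Include a strain expressing no immediate-early genes to ask whether entry is enough, plus individual ICP0, ICP22 and ICP27 mutants to examine those regulators.

For each, record genome amplification, expression of each viral gene class, and tRNA levels. Keep precursors separate from mature tRNAs, whose large, stable pool moves much less.

Spend the sequencing money on total viral RNA, drugs included, since a few protein markers cannot establish comparable expression. Put spike-ins into equal quantities of total RNA before removing rRNA, and make sure rRNA itself is unchanged. Divide viral reads by spike-in reads and multiply by a million. Avoid library-size normalization, because these strains shut off the host to different degrees.

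Next, make a table of what each infection accomplishes. A single nonreplicating inducer answers your committee: DNA synthesis is not strictly necessary. Back it up with genome qPCR and a northern blot. If all nonreplicating conditions are negative, you can only exclude low expression if some reach the RNA levels of inducing infections.

Finally, identify transcripts that every inducer expresses above the polymerase knockout. Compare available deletion strains with their parents, because stop-codon mutants preserve the RNA and overlapping noncoding transcripts. If none matters and induction follows total viral RNA, propose amount as the explanation.

Word that proposal cautiously, as the evidence is correlational and no threshold is known. Replicate the sequencing, and acknowledge possible redundancy, a route peculiar to the mutant, and a contribution from replication in ordinary infection.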